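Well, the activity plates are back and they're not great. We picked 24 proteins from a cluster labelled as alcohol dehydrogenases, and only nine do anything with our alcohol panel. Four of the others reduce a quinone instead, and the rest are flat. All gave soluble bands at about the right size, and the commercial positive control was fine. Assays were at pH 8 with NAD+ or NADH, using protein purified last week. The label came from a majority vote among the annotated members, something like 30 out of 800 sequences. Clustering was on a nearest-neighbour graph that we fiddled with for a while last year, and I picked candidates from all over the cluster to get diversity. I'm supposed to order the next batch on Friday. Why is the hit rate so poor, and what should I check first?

Most likely the cluster mixes related enzymes with different functions. The label rests on under 4% of its members, and picking for diversity took you away from those. The quinone activity fits the medium-chain dehydrogenase/reductase superfamily, which includes both alcohol dehydrogenases and quinone reductases.

First, align the cluster, build a tree and mark your 24 results and the annotated members, noting which have experimental support. Then work through these causes:

- Mixed subfamilies are likely if the activities fall in separate branches. If these are medium-chain enzymes, check the catalytic zinc ligands, which the quinone reductases typically lack, and split the cluster accordingly.
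- The cofactor may be wrong, since many relatives prefer NADP(H). Retest the 11 flat proteins with NADP+ and NADPH before Friday.
- The conditions or substrates may not suit them. Try alcohol oxidation at pH 9 to 9.5 and aldehyde or ketone reduction at pH 6.5 to 7, with no-enzyme and no-substrate blanks.
- Soluble protein can still lack its metal. Where zinc ligands are present, try 10 to 50 µM zinc without EDTA, or re-express with added zinc.

On Friday, order about three quarters from branches containing your nine hits and use the rest to explore. If the tree shows no pattern, choose the closest homologues of those hits, ideally above 60% identity.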